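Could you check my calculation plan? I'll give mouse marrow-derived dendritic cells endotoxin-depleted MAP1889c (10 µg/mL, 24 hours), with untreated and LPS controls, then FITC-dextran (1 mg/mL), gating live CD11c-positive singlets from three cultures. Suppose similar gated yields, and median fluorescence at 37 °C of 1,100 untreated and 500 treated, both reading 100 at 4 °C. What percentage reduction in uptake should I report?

The 4 °C reading estimates autofluorescence plus surface-bound dextran, so it should be subtracted from each matching 37 °C value. That leaves 1,000 for untreated cells and 400 for treated cells. Comparing the raw medians would give about 55%, understating the reduction because both include background.

If the corrected figure proved misleading despite good controls, the likeliest hidden step would come after internalisation, which the cold control cannot see. Fluorescein dims in acid, so treated cells could contain the same dextran in more acidic compartments. To explain the whole result, however, each molecule would need to be 2.5 times dimmer, requiring a substantial pH shift across much of the loaded compartment. Maturation can increase lysosomal acidification, but it also strongly reduces macropinocytosis and mannose receptor uptake. With a usual short pulse and matched handling, quenching is more likely to modify the size of the effect than to create it.

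A second possibility is a change in which cells occupy the gate, since CD11c-positive marrow cultures include both macrophage-like and dendritic cells. Losing the most endocytic cells through death or adherence would lower the median without changing uptake by any individual cell. A fall this large would generally require considerable selective loss, and the similar gated yields argue against that.

The calculation therefore gives 100 × (1 − 400/1,000), and the result to report is a 60% reduction in FITC-dextran uptake relative to untreated cells, measured as median fluorescence at 37 °C minus that at 4 °C. Calculate it within each of the three cultures, then give the mean and spread, with the LPS control processed in the same way.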